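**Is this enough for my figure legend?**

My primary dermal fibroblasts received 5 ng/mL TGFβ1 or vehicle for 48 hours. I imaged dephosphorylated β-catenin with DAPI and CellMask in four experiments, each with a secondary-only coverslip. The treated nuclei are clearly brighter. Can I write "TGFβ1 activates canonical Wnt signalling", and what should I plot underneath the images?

**Best answer**

Look at the cytoplasm before writing that. TGFβ can make fibroblasts accumulate β-catenin everywhere, even the dephosphorylated "active" form, with no increase in Wnt transcription.

Plot the nuclear:cytoplasmic ratio, which is unaffected when everything brightens proportionally. Use DAPI for the nucleus and the remaining CellMask area for cytoplasm. Subtract the corresponding secondary-only value from each compartment's mean, then divide nuclear by cytoplasmic signal, cell by cell. Your graph should show four paired experiment summaries, with both intensities next to it. If the treated cells spread more, check that a perinuclear ring agrees.

Add APC knockdown and non-targeting siRNA to see what activation looks like on your microscope. Knockdown should lift both nuclear signal and the ratio. If TGFβ brightens both compartments but leaves the ratio flat or lower, your legend should read "β-catenin accumulates without nuclear enrichment".

Reports on TGFβ vary between labs, and the ratio's sensitivity to weak or brief activation is unknown, so test your conclusion by AXIN2 qPCR at equal serum concentrations.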